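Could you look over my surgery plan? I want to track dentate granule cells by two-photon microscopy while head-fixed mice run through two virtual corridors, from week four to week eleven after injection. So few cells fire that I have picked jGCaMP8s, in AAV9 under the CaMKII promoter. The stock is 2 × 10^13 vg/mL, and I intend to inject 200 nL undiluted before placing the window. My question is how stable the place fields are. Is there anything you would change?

I would change the indicator and the dose. Strong expression of jGCaMP8s or GCaMP6s in granule cells can cause generalized seizures, and with jGCaMP8s these can be fatal. Granule cells gate excitation entering the hippocampus, so making them more excitable affects the very circuit whose stability you want to measure. Seizures typically cluster six to eight weeks after injection, in the middle of your series.

First, switch to GCaMP6f, which rarely does this when delivered comparably. You will miss more small transients, but that cost is worth paying.

Second, pilot dilutions, for example fivefold, twentyfold and fiftyfold, with the window in place for all eleven weeks. Take the lowest dose that gives usable place fields. This is essential if you end up needing a slow indicator. Heavy dilution can greatly reduce seizures with GCaMP6s, but you must establish whether enough signal remains.

Third, keep this pilot even if you change promoter. Synapsin constructs can cause seizures too.

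Fourth, record EEG, EMG and video for 24–48 hours every week in the pilots and in GFP controls. Start early, because implants may bring onset forward to weeks two to four. Compute 19–23 Hz power in 5-second windows advanced by 2 seconds, flag values more than 2–3 standard deviations above baseline, and confirm each by eye. Seizures mostly subside later, so a normal final recording does not clear an animal.

Fifth, inspect the mean fluorescence of each movie for enormous events with a slow build-up, rapid rise, long plateau and decline. Short sessions can miss them, so retain the EEG.

Finally, report affected mice and analyze them separately. Before attributing changes to corridor experience, compare with untrained mice at the same time after injection.

The evidence is thin and does not prove GCaMP6f harmless, so let your pilot decide whether the preparation is acceptable.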